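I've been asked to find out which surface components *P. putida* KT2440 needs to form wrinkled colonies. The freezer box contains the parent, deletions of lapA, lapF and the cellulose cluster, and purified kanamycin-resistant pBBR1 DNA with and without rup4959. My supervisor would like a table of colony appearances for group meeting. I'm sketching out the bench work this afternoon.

A colony with a dead cyclase can look just as smooth as one missing an essential matrix component. It can even stay resistant and pass colony PCR. My table therefore depends on the plasmid arriving whole.

Having DNA ready makes electroporation tempting, but that route reportedly rearranged pBBR1-rup4959 plasmids and conjugation didn't. The evidence comes from a single lab, without a rate or mechanism. I'll use triparental mating and inspect the plasmids myself.

First I need verified *E. coli* donors for the construct and empty vector. I'll grow these and the pRK600 helper overnight at 37°C, and all recipients, parent included, at 30°C, each with its antibiotics. For each mating I'll pool about 0.75 mL per partner, spin, rinse, and take the pellet up in 50 µL LB. That goes on a 0.45 µm filter on plain LB agar overnight at 30°C.

Next day I'll suspend the growth in 10 mL M9 and spread serial dilutions on LB with kanamycin at 25 µg/mL and nitrofurantoin at 100 µg/mL to remove *E. coli*. The helper resists chloramphenicol, so that's no substitute. Each partner plated alone must fail to grow.

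I'll streak 50 or more exconjugants per strain on selective LB, wait 48 hours at 30°C, and use the stereomicroscope, because wrinkles come late and can be faint. The table will show proportions, and I'll save every type.

Anything smooth gets its plasmid recovered and sequenced in full against the original. I'll also cure it by growth without kanamycin, confirm by extraction that sensitive colonies have lost the plasmid, and mate afresh to score another 50. Wrinkling throughout would implicate the old plasmid. Smoothness again would implicate the chromosome, and then I'll complement the deletion before writing "required" beside it.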